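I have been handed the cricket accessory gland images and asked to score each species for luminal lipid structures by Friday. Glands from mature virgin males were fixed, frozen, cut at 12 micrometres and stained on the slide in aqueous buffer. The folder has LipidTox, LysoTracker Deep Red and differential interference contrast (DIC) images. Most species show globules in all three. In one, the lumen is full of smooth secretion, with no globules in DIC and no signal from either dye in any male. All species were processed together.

My first question is whether the dye could have reached that secretion. With whole glands, it has to cross the epithelium, which can keep it out in one species and let it through in the next. A dark lumen would then be unknown until someone had punctured the gland and restained it.

These glands were sectioned before staining, though. The secretion lay exposed at the cut face, directly under the dye solution, so there was no wall to cross. Puncturing new glands would add nothing, and I can read the slides in the ordinary way.

The secretion is still in place, so I am not scoring an empty hole. The other species show that the globules survive this processing and that the reagents work. Both dyes agree, and DIC shows nothing resembling the globules elsewhere.

I will code that species absent and those with LipidTox-positive globules present. My wording will be "no detectable neutral lipid structures", because these images cannot exclude polar or finely dispersed lipid. I will describe the smooth secretion separately and send the table.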